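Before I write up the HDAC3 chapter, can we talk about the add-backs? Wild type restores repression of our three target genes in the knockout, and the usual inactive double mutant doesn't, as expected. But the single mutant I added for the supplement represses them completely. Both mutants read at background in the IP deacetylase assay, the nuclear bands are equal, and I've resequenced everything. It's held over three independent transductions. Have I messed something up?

Probably not. With verified sequences, equal nuclear expression and three transductions, you may have separated repression from deacetylase activity. HDAC3 has known nonenzymatic functions that depend on binding NCoR/SMRT. An inactive mutant that rescues also tells you more than one that fails, because substitutions can disturb folding or partner binding without changing the band on a blot.

My best bet is that your single mutant retains corepressor binding while the double loses it. If they are Y298F and H134A/H135A, respectively, that would fit particularly well. The double mutant's failure would then reflect defective complex assembly, so it cannot establish a need for catalysis. I would first co-IP all three proteins and blot for NCoR, SMRT and TBL1 or TBLR1, washing at about 150 mM salt. If binding is equal, use ChIP-qPCR at your three genes to check recruitment.

The main alternative is that the single mutant retains enough activity in cells to repress, despite reading at background after IP. Dilute the wild-type IP to find your detection limit, and compare add-back levels with parental HDAC3, since overexpression could compensate for a weak enzyme. Then treat the wild-type and single-mutant cells with an inhibitor such as RGFP966, using the knockout to control for effects on other HDACs. Continued repression at a dose shown to inhibit HDAC3 supports a nonenzymatic role, whereas derepression specific to the add-backs suggests residual activity. H3K27ac ChIP would help too, as repression despite persistently raised acetylation strengthens your case. If it stays ambiguous, try another single substitution that disables the enzyme by a different mechanism and preserves corepressor binding, since similar mutants can share the same side effect.

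I would move the single mutant into the main figure. For now, you can write that "repression of these three genes was restored by an HDAC3 mutant with no detectable deacetylase activity in vitro." If you only have time for one more experiment before submitting, make it the co-IP.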